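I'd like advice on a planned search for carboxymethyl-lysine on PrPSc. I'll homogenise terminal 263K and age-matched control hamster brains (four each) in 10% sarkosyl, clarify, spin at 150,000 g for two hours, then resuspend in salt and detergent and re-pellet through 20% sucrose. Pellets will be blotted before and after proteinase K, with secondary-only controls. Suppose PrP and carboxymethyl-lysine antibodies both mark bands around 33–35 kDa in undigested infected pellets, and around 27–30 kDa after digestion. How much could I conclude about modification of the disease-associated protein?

If this conclusion turned out to be wrong despite clean controls, I would first ask whether the undigested band was really normal PrP, which also runs at 33–35 kDa. But normal PrP is largely soluble in sarkosyl, and two spins with a sucrose cushion should leave little of it. The control brains would show general carryover. Some could be trapped specifically in infected aggregates, but proteinase K would destroy it, so it cannot account for the 27–30 kDa signal.

Next I would consider another modified protein hiding at the same position. It would have to be enriched in infected pellets, match full-length PrP, resist digestion and shrink by the same amount. That is a lot of coincidence. Proteinase K itself runs near 29 kDa, but it would also appear in digested control lanes and cannot explain the undigested band.

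The step the controls cannot see is the primary antibody's recognition. Secondary-only blots don't test it, and control pellets lack a comparable mass of PrP, so weak nonspecific binding to a concentrated band would follow the same shift. That would have to supply essentially the whole signal to overturn the result. With a well-characterised antibody and moderate loading, I think it the less likely explanation, particularly as a long-lived aggregate in a diseased brain is a plausible target for this modification. Competition with carboxymethylated albumin, against unmodified albumin, would check it easily.

I would therefore take the matched bands and shift as good immunochemical evidence that disease-associated PrP carries carboxymethyl-lysine, with at least some in the protease-resistant core, roughly residues 90–231. I could not say which lysines are modified, what fraction of molecules carry it, or whether it preceded conversion or contributes to disease. Mass spectrometry would provide chemical confirmation and identify the sites.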